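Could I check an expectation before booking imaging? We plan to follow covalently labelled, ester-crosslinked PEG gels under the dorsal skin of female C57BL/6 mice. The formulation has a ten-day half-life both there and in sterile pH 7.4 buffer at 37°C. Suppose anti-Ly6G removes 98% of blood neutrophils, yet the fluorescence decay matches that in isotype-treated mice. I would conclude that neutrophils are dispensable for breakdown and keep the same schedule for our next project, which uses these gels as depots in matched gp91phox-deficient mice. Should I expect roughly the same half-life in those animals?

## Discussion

What breaks this gel down? The half-life is ten days both under the skin and in sterile buffer. The buffer has no cells, enzymes or respiratory burst. Plain ester hydrolysis is therefore fast enough to explain the loss in mice. A cellular contribution could happen to offset slower hydrolysis in tissue, but that needs a coincidence.

Can I trust the depletion result? Only partly. Blood counts need not reflect neutrophils at an implant. Anti-Ly6G can also mask the epitope used to count them, and depletion can fade over time. Would that overturn your reading? I don't think so. The buffer result supports it independently, with no neutrophils present at all.

What changes without gp91phox? Phagocytes lose their oxidative burst. That would matter if oxidation of PEG set the pace. Here I see no extra breakdown in vivo for oxidants to explain. Removing them should not slow it much.

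Could the gels vanish faster instead? These mice can mount exaggerated inflammation to sterile material, so they are not equivalent to depleted mice. But you describe no peptide crosslinks for proteases to cut. A crosslinked PEG network also keeps cells out and hinders enzymes, while water reaches every ester. Could inflammation acidify the site and slow hydrolysis? Somewhat, but a large change would need sustained acidity through the gel. Nothing you describe suggests so severe a reaction.

Might the fluorescence mislead me? The dye is covalently attached, so its loss should follow polymer release. Oxidants can bleach some dyes. Yet substantial bleaching should have made the signal fade faster in normal mice than in buffer, and it did not.

Yes, I would expect a half-life of roughly ten days in the deficient mice, and I think a large shift is unlikely. Neutrophils appear dispensable for breakdown of this formulation. Book the imaging on your existing schedule.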